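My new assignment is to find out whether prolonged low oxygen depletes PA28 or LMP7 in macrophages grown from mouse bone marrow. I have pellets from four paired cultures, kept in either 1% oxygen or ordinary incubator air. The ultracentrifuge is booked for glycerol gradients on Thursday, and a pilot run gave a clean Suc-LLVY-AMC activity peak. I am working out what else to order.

Antibodies against PA28β and LMP7 go at the top of my order, because every sample needs both blots. It is tempting to expect less protein to mean less fluorescence. However, taking away PA28 may scarcely move this peak, and β5 fills the vacancy left by LMP7. Whether that swap reduces, preserves or boosts cleavage depends on whose work I read, and the reason is unknown.

I also need wild-type cells and knockouts for each protein. With inconsistent findings elsewhere and little evidence on PA28, I have to check our own preparation first. I will load equal protein, sum activity across the peak, divide by the wild-type total, and see whether either knockout separates beyond replicate noise. Partial depletion under low oxygen might still look different.

I will save lysate before loading the gradients and call depletion from its bands. If PA28 fades while the peak holds, I will accept the blot. If both drop substantially, I will look for a second problem, starting with core α-subunit levels.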